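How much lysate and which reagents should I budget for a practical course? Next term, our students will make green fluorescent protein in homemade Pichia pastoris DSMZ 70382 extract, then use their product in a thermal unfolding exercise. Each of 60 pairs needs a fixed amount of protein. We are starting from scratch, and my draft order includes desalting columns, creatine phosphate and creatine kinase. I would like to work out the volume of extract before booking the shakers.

Settle the energy source first, because your volumes depend on yield. With this strain and protein, crude lysate makes about twice as much on fructose-1,6-bisphosphate (FBP) as on creatine phosphate, so you need about half as much of it. Tuning creatine phosphate could reduce that difference. Your draft picks the right fuel for gel-filtered lysate, where creatine phosphate wins, but commits you to columns and an enzyme that the course does not need.

To make the extract, suspend each gram of washed cells in 1 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate and 2 mM DTT with protease inhibitors. Disrupt them cold with 0.5 mm zirconia beads, starting with two bursts of 15 seconds. Centrifuge for five minutes at 1,500 g and then ten minutes at 8,000 g. Without desalting or dialyzing, supplement the supernatant with yeast tRNA to 5 µg/mL and RNase inhibitor to 150 U/mL.

Cost the reactions at 35% lysate, 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 141.5 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates, 0.1 mM amino acids, 0.25 mM spermidine, 5 µM polyG and 1 mM DTT, with template and T7 RNA polymerase. Buy no NAD, which costs you yield at 0.33 mM. Cyclic AMP and phosphate add expense without detectable benefit.

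Make a small first batch and measure its yield against a standard of the same fluorescent protein. Total reaction volume is 60 times the protein needed per pair, divided by the yield per mL. Multiply that by 0.35 for the lysate volume, and add a margin for spills and repeats. Divide by the lysate you recover per liter of culture to get your shaker booking.

Replace the columns, creatine phosphate and kinase on your order with FBP, and size the course around crude lysate.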